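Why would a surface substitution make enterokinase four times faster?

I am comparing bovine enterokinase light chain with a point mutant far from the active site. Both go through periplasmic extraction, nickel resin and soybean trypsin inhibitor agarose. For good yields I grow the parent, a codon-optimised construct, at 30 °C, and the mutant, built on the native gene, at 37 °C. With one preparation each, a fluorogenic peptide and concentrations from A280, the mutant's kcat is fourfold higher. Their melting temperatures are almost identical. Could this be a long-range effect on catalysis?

Put both proteins on the same gene version and express them at the same temperature before looking for a mechanism. With this enzyme, codon usage and expression temperature alone can shift apparent kcat roughly three- to fivefold. Binding to inhibitor agarose does not establish full activity, A280 includes poorly working molecules, and similar melting temperatures do not rule the problem out.

Revert the mutated codon in your native gene to obtain a matching parent. Purify that parent after growth at 30 and 37 °C, and adopt the temperature giving more activity per milligram, even if it yields less. Then make, say, three independent preparations of each protein, keeping strain, induction and columns constant. If you can, titrate them, use kcat = Vmax/[active sites], and report the active fraction.

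Should the advantage exceed the variation between preparations, remake both at the other temperature and see whether the ratio holds. Misfolding is only the inferred explanation and the supporting data are sparse, so don't try to correct your present numbers. For now, they cannot tell you what the mutation does.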